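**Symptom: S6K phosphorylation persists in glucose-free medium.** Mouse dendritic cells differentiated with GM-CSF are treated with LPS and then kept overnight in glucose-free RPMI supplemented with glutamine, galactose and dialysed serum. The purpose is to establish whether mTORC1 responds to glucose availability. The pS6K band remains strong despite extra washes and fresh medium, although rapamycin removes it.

Substituting galactose is a common way to withdraw glucose, but it leaves these cells well supplied with energy. Their respiration increases, so AMPK remains inactive and mTORC1 keeps signalling.

**Remedy:** Omit the galactose and vary glucose alone. Following 8 hours of activation in normal medium, wash and compare 10 mM glucose with several concentrations spanning 0–2 mM, keeping the dialysed serum. Lyse about 20 hours afterwards. A loss of pS6K with a gain in the AMPK marker pACC, in cultures that remain viable, shows that mTORC1 responds to glucose shortage.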